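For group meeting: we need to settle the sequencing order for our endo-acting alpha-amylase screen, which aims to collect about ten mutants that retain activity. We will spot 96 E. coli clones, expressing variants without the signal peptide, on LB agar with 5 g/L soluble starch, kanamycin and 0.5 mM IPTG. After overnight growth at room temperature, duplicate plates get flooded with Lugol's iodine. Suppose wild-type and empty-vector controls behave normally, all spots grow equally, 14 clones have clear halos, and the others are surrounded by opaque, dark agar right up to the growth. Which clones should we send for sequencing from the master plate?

The first thing we should square is that starch plates are usually read with secreted amylases, whereas ours has no signal peptide. Starch cannot reach the cytoplasm, so a halo depends on enzyme escaping from leaky or lysed cells. A dense, induced spot normally contains some of those, and a little endo-acting enzyme goes a long way, because internal cuts quickly leave chains too short to stain darkly. Our wild-type control shows that enough gets out overnight at room temperature.

Release could still vary between clones. A variant that stresses its host might leak more and make a larger halo, while a weakly active one that stays inside might look dead. Equal growth argues against gross toxicity, though it cannot exclude smaller differences. That would matter if we were ranking specific activities or declaring the other 82 inactive, but we only want about ten that work, and leaking a dead enzyme will not clear starch.

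Could anything else produce a clear zone? E. coli has amylases of its own, but the empty-vector spot shares them and is negative, as are most of the clones. Iodine colour can fade, and growth can shield the agar beneath it from the stain, yet neither readily explains halos extending around particular spots while equally grown neighbours stay dark to their edges. Starch hydrolysis by the expressed enzyme is much the simplest explanation.

That leaves the chance that some positives carry the parental sequence or repeat one another, depending on how the library was made. Sequencing itself answers that, and it gives us a reason to keep the four spare candidates instead of trimming the order to the ten widest halos. Those reads cost little, and another activity assay would not change whom we pick.

We will send all 14 halo-forming clones from the master plate. We can be very confident that they retain activity, and the sequences will tell us how many distinct mutants we have.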